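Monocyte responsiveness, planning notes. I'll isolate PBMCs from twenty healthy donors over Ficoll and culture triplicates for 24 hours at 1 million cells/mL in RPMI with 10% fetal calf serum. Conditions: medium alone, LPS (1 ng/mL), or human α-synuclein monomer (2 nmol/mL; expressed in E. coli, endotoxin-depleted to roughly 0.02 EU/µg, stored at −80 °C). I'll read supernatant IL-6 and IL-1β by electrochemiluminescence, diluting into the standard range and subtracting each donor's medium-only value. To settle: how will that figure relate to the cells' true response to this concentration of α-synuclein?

Imagine that you get a convincing cytokine response which later proves not to belong to α-synuclein. Your medium wells would have been quiet, your LPS wells strong and your standard curves good. None of those controls sees what enters the well along with the protein, so the residual endotoxin is the place to look.

At about 14.5 kDa, 2 nmol/mL of α-synuclein is 29 µg/mL. At 0.02 EU/µg, that delivers about 0.6 EU/mL, or roughly 60 pg/mL of LPS on the usual conversion of 10 EU per ng. To be harmless, it would need to fall below the monocytes' response threshold, but they commonly make IL-6 at around 10 pg/mL, and your serum supplies LPS-binding protein to help them. Human monocytes can also release IL-1β over 24 hours with LPS alone. Because the dose response saturates, having only 6% of your positive control's dose could give considerably more than 6% of its signal.

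Endotoxin units predict cellular potency imperfectly, so the contribution could be smaller than this suggests. However, it would need to be roughly ten to a hundred times smaller before you could ignore it. Donors also differ in LPS sensitivity, and low-dose LPS may interact with the protein's own effect, so no fixed correction will remove it.

Your medium-subtracted figure will probably overestimate the true response to α-synuclein, and endotoxin could account for much or even all of it. Before using twenty donors, get the protein below roughly 0.001 EU/µg, confirmed with spike recovery, or use synthetic or mammalian-expressed material. Pilot it beside an LPS titration that includes 0.6 EU/mL, and test the protein with and without polymyxin B, checking that this abolishes the matched LPS response. TLR4 blockade alone would not settle the matter, because α-synuclein may use that receptor too.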